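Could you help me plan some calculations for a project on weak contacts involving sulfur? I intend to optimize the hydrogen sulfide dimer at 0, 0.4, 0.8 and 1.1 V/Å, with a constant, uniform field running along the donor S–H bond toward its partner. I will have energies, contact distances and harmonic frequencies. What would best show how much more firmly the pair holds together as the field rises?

Report the binding energy against separate molecules in the same field. At every setting, optimize the dimer and a lone molecule with its dipole aligned, then take D(F) = 2E_monomer(F) − E_dimer(F). Reusing the zero-field monomer would count each molecule's own stabilization as binding.

Expect strengthening above about 0.5 V/Å. Your dimer's contact length does respond, but water and linear hydrogen fluoride dimers strengthen with almost no shortening, so distance is no general scale of strength. Present your distances as geometry, use the S–H red shift only as support, and make D(F) your main figure.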